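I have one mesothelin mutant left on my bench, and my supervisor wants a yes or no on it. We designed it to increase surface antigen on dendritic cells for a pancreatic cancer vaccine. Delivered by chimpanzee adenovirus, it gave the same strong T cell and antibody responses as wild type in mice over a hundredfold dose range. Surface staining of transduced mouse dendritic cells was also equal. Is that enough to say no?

Not yet, because both tests could miss what you built. A powerful vector can flatten differences between antigens at every dose, conceivably because even a few transduced cells each make more than enough. Mouse dendritic cells may also handle the mutant differently from human ones. How often this happens is unknown, so run two checks.

First, weaken the delivery. Prime and boost around ten mice per antigen intramuscularly with 1.5 µg of lipid nanoparticle mRNA, having verified that wild type lands above background and distinctly below your adenoviral result. Read responses against wild-type mesothelin.

Second, split monocyte-derived dendritic cells from about six human donors and transduce each donor's cells with the two vectors in parallel. At 48 hours, measure surface mesothelin and viability. Add autologous T cell expansion if you can, and analyse ratios within donors.

Say yes to further testing if either check shows a reproducible advantage and conformation-specific antibodies confirm proper folding. Say no if confidence intervals from both exclude a gain worth having. Tumour protection will need its own experiment.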